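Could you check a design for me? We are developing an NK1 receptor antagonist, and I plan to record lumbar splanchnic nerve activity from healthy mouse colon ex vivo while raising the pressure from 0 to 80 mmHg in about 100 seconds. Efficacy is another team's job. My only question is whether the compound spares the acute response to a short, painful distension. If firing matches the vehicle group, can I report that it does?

Yes, and your planned ramp is the right one. It causes trouble when someone uses it to ask whether a drug acts on substance P signalling. In isolated mouse colon, aprepitant and cromolyn have no detectable effect on that brief ramp, although each lowers the overall response by about a third during filling at 1 mL/h to 120 mmHg. An efficacy test in healthy tissue therefore needs the slower, higher ramp.

You are asking whether the response to brief distension survives treatment. That makes the brief ramp the very stimulus you care about, and an unchanged response answers your question.

Record your usual pretreatment ramps, apply compound or vehicle to separate preparations, and repeat the ramp with treatment present. Subtract baseline firing, express each response relative to its pretreatment value, and compare the groups, giving the difference with its confidence interval. Leave conclusions about NK1 activity to the efficacy team. If the responses match, report that the compound spares acute firing to brief distension at the concentration tested.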